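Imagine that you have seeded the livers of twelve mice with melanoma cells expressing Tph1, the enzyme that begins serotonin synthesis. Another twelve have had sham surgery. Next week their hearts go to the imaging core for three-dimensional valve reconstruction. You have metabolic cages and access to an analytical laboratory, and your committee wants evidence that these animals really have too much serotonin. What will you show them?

Show them serotonin in the urine. House each mouse separately for its last 24 hours and freeze what you collect. Later, spin it cold, bring it to pH 2–3, and measure free serotonin by electrochemical HPLC. Divide serotonin in nanomoles per liter by creatinine in millimoles per liter, take the natural logarithm, and compare with your shams.

Those of you with clinical training wanted 5-HIAA, and for a patient you would be right. In these mice, though, it can look almost normal while the right heart valves enlarge and urinary serotonin climbs severalfold. You could throw away a working model. Mice may divert the excess into glucuronidation, although that remains a hypothesis.

Why not blood? A peripheral sample can miss the rise, probably because the lungs remove serotonin first, and a needle in the right ventricle threatens the structures you want to image.

This rests on little evidence, and experience varies among labs. So run 5-HIAA alongside, and plot both markers against tricuspid and pulmonary valve volumes in your own animals.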